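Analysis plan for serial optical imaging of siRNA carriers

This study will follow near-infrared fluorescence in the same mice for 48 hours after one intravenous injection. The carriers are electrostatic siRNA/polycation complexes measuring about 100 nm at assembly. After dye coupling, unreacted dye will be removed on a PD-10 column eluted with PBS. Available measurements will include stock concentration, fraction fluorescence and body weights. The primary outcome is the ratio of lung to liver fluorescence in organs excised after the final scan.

Most investigators would inject the brightest fractions directly. However, desalting into PBS can itself produce micron-scale aggregates that could exaggerate lung signal. We will therefore pass the pool through a sterile 0.22 µm PVDF membrane, budgeting for about four fifths recovery, and assay the filtrate against matching particle standards. Injection volume will equal dose per kilogram × body weight ÷ filtrate concentration. Because this remedy is not established across formulations, a pilot batch must first confirm recovery, retained siRNA and one size population with a polydispersity index under about 0.3.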